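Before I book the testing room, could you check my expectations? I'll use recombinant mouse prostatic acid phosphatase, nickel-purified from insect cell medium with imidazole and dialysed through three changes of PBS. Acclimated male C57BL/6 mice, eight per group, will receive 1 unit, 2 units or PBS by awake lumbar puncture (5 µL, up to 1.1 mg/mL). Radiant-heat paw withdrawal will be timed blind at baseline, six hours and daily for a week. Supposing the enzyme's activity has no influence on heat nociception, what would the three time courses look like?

Let's take away any effect of catalysis and see what still differs between the syringes. The enzyme groups receive at most 5.5 µg of protein, plus whatever survived purification. Imidazole could be pharmacologically active, but if we start at roughly 250 mM and allow about a hundredfold dilution per dialysis change, we end below 1 µM. Even much poorer dialysis would leave a negligible dose in 5 µL.

Next we can ask whether the protein or its contaminants might inflame the cord and shorten withdrawal times. This is a small, single dose of a mouse protein, and insect cells avoid the main endotoxin source of bacterial expression. With clean buffers, a sustained shift is unlikely, although heat-inactivated enzyme would be a useful follow-up if a difference appeared.

Then we have the puncture and repeated handling. Stress-induced analgesia generally fades within minutes to an hour or so, well before our six-hour reading, and there is no anaesthetic to wear off. Any soreness or further habituation should affect the PBS group equally.

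So we expect three overlapping, roughly flat time courses, staying near baseline at six hours and throughout the week. There may be a little shared day-to-day drift, but there should be no consistent separation from PBS and no ordering by dose. You can book the room on that expectation.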